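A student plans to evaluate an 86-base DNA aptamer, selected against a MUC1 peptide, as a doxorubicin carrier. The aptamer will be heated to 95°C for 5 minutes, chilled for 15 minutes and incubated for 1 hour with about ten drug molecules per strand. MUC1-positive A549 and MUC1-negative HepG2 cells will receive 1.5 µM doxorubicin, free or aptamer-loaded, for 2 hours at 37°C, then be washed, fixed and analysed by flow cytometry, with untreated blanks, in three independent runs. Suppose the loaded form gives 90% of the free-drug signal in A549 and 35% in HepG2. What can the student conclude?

The student can conclude that aptamer loading makes doxorubicin delivery selective for A549 over HepG2, by about 2.6-fold, consistent with MUC1 targeting. Uptake is largely preserved in the positive line and cut by about two-thirds in the negative one. Comparing each line with its own free-drug signal allows for differences in how they accumulate doxorubicin.

Intercalated drug could in principle distort the aptamer and weaken its binding. However, if loading had ruined recognition, the complex should behave like untargeted DNA, holding back drug from both lines. These measurements were made with the loaded form, and A549 still reached 90%, so any distortion is too slight to prevent selective delivery.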